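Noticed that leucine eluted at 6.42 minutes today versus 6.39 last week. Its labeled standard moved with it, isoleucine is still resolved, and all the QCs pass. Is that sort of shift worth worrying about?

No. A shift of 0.03 minutes is about two seconds, or 0.5%, which is ordinary week to week variation from a fresh batch of mobile phase or a small temperature difference. The labeled standard moved with it, isoleucine is resolved, and the QCs pass, so carry on as usual.

I'd only investigate if retention kept drifting in one direction over several runs, the peak approached the edge of its acquisition window, or the separation from isoleucine began to deteriorate.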